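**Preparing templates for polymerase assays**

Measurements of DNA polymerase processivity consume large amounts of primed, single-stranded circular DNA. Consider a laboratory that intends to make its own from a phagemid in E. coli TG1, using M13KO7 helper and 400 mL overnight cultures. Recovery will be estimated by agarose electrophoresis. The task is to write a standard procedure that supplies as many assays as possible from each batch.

The customary procedure adds helper to a small or faintly turbid culture and leaves the rest to overnight growth, but more cells need not mean more template. In strain DH12S, ssDNA yield increases with density at infection up to about OD600 0.6 and is several-fold lower at 0.05–0.1. Expanding an infected culture can remove the yield altogether. Helper in excess of that needed to infect the cells corrects neither loss.

TG1 need not follow DH12S, and the outcome varies between laboratories, so the procedure should rest on a local comparison. Infect two 20 mL cultures at OD600 0.1 and two at 0.6, all at a multiplicity of 3. After two hours, dilute an aliquot of each dense culture. Select and grow overnight, precipitate particles from identical supernatant volumes, digest with proteinase K, and compare band intensities.

Where yields match, retain the customary procedure. Where dense, undiluted infection is superior, specify growing all 400 mL to OD600 0.6, adding 6 × 10¹¹ plaque-forming units, and continuing with selection to harvest at that volume.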